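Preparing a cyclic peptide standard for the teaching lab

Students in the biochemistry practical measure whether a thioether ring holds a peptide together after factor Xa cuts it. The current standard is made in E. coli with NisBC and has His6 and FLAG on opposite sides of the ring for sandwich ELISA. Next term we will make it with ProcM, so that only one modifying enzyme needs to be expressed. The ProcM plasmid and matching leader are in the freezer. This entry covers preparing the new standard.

1. Replace FLAG with HA when you change the leader. Tags are part of the substrate, and highly charged FLAG can prevent cyclization by ProcM, however well that enzyme tolerates natural cores. HA is more neutral.
2. Express a FLAG version alongside it, because the evidence for this swap is narrow and charge is only the suspected cause.
3. Compare digested with mock-digested signal for both, including cultures without ProcM. Choose a version that retains signal above that background.
4. Review the tags at every later enzyme change, since acceptance by one synthetase does not guarantee acceptance by another.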